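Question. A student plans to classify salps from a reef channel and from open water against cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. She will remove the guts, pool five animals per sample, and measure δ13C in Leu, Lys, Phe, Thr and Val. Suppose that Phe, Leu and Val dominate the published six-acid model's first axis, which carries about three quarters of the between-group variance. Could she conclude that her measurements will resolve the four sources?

Model answer. She is judging a subset of variables by its contribution to the largest axis. That axis describes the broadest spread among the classes, but two of them may sit together on it and part only along a lesser one. A variable that looks minor overall can thus be the only thing separating them.

Her subset omits isoleucine, which contributes mainly to the second axis. By trusting the first, she would overestimate her resolution, and could mistake an inability to distinguish sources for similar feeding in channel and open water.

The conclusion does not follow. Without Ile, diatoms and prasinophytes overlap, and this is the pair that tends to distinguish reef from offshore consumers. Loadings alone would not reveal this, since Lys also contributes to the second axis and all four groups separate without it. She should measure all six acids. As the finding rests on one library, she should also refit the cultures with and without Ile, recentring each time, and compare pairwise cross-validated errors. If she cannot obtain Ile and the pair merges, she must pool them.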